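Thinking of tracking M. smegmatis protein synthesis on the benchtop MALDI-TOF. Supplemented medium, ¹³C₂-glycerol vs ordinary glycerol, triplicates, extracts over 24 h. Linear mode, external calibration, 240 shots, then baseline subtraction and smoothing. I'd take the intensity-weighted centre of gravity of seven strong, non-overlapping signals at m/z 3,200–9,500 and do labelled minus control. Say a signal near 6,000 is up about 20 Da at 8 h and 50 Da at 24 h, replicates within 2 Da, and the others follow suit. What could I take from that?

Linear mode won't resolve the isotope peaks, but I don't think that costs you anything here. The centre of gravity of an isotope envelope is its average mass, and blurring or symmetric smoothing preserves it, provided you integrate the whole signal as it widens. Any consistent peak asymmetry largely cancels against the control. Calibration and baseline errors might amount to a few daltons, which is small beside shifts of 20 and 50 Da with replicates agreeing within 2 Da.

A 6,000 Da protein has roughly 265 carbons, and each carbon-13 adds one dalton. Your shifts therefore correspond to about 7 to 8% of its carbon being extra carbon-13 at 8 hours and about 19% at 24 hours. Those are averages over old and new molecules, so they measure label incorporation, which differs from the percentage of protein that is new.

You could conclude that the cells are progressively building glycerol carbon into newly synthesised protein across all seven signals, and that your benchtop instrument tracks this well.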